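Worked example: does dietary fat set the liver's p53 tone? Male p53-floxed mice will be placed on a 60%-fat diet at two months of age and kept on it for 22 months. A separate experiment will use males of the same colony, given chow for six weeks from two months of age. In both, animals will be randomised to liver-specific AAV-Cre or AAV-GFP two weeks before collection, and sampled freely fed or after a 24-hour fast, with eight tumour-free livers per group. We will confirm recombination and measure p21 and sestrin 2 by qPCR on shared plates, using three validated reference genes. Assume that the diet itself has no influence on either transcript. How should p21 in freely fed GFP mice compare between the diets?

Start with how old the animals are at collection. The high-fat mice will be 24 months old, whereas the chow mice will be about three and a half months old. Diet is therefore completely confounded with age, and removing any effect of diet still leaves a comparison of old liver with young liver.

That matters for p21 in particular. Its basal expression is low in young adult liver and generally rises with age as damaged and senescent cells accumulate. Selecting tumour-free livers does not remove those cells. Shared plates and validated reference genes control the measurement, but will faithfully preserve this biological difference. Likewise, randomisation protects the Cre versus GFP comparison within each experiment and does nothing for the comparison between them.

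Collection time could also contribute, because hepatic p21 has a strong daily rhythm. It could obscure or exaggerate the difference if the experiments were sampled at different hours, but matching the time deals with that, whereas the 20-month age gap remains.

I would expect p21 to be higher in the freely fed, high-fat GFP mice even though diet does nothing, as a rough estimate by twofold to severalfold. This could easily be mistaken for fat raising p53 tone. A fall after Cre would show that the expression depends on p53, but would not show that diet caused it. To test diet, you need chow-fed mice aged alongside to 24 months, or a six-week high-fat arm alongside the young mice. Under your assumption, those age-matched groups should have similar p21.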